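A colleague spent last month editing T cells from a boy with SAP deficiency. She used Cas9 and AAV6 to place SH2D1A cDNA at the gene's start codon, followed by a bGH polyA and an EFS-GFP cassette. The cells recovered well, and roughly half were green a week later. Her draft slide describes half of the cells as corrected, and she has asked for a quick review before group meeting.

Counting green cells is customary, but independently driven GFP shows only that the donor is present. At SH2D1A, this layout can give essentially no SAP despite the polyA. Promoter interference is the suspected cause, although the evidence is limited and indirect.

She should stain for SAP alongside healthy and unedited cells, then divide the background-corrected SAP-positive fraction by the GFP-positive fraction. If that falls well below one despite correct integration, she should rebuild as stop-free cDNA-P2A-GFP with no internal promoter. That arrangement can give normal SAP levels and makes fluorescence follow the protein.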